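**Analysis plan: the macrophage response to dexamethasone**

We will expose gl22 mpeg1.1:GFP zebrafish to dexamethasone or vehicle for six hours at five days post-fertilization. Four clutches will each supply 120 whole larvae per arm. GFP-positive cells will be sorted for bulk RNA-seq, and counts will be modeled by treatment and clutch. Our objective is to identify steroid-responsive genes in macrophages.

Because this sort captures several additional cell types, library preparation will require 95% purity in each arm. Purity will be the fraction of sorted cells positive by HCR staining for *mfap4* and negative for pooled *mpx*, *cldnh*, *hepacam2*, *eomesa*, *gata3* and *col1a2*.

Should either arm fail, we will cross in a red *mfap4* reporter and collect live, double-positive singlets. As improved purity and retention of all subsets are not assured, we will rescore these cells and examine the GFP-only fraction for macrophages. A second failure will move the study to single-cell sequencing.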